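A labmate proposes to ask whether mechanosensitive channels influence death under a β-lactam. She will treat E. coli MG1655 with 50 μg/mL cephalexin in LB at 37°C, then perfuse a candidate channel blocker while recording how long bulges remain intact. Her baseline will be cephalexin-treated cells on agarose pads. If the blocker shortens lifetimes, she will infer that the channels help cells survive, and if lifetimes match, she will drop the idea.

Matching lifetimes could hide a real effect. Even without additives, these bulges survive longer on average in perfusion than on pads, probably because some are detached by flow and persist without growing. That extension could mask a shortening by the blocker. Her baseline should be a flow-only run with identical device, flow rate, cephalexin and medium switch, omitting only the blocker. She could also try counting detachment as a separate outcome, reporting its fraction beside the lifetimes. She should judge the blocker by its difference from that perfused baseline.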